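Gel-shift tagging is meant to reveal extra sulfur on a protein by weighing it down with a bulky label. Yet proteins joined in pairs can come out as tagged single subunits, probably because the procedure severs a delicate sulfur link between them.

Western blots can mislead too. Warm a protein that crosses the membrane many times in the detergent SDS, and most of it may clump into a sharp band, easily taken for a sugar-bearing version. In both cases, something made at the bench is credited to the sample.

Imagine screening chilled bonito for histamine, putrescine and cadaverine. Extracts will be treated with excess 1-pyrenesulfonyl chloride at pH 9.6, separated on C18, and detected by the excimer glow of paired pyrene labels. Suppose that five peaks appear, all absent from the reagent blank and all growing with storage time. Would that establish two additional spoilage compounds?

Here too, chemistry stands between specimen and detector, and the surplus peaks could be as artificial as those bands. A blank can't reveal products made from the analyte itself. The analyst could announce two new compounds while undercounting a familiar one.

In fact, these three amines can account for all five peaks. The linear ones give one each, but fully labelled histamine can give three, widely separated, with the same glow and doubly labelled mass. Alternative forms of its imidazole ring are probably responsible, though they readily explain only two. Label pure histamine alone and look for two peaks before putrescine's position and one just after cadaverine's. Separate that last pair to a resolution of at least 1.5, and report the matching peaks together, summed, as histamine.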